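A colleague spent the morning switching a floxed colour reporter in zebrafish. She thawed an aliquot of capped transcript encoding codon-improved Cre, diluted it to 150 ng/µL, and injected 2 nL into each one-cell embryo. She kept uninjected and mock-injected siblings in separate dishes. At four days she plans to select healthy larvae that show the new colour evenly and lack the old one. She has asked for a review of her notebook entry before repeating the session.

Her procedure is sound. The delivered amount is 150 ng/µL × 2 nL, or 300 pg. That would be an underdose of TAT-Cre protein, which is not replenished after injection and needs about 1 ng to convert most larvae completely. She injected a transcript, however, so the embryo keeps making enzyme from it, and 300 pg is an appropriate dose for this mRNA. She can repeat the session unchanged, score it as planned, and expect roughly half of the injected carriers to be both healthy and fully switched.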